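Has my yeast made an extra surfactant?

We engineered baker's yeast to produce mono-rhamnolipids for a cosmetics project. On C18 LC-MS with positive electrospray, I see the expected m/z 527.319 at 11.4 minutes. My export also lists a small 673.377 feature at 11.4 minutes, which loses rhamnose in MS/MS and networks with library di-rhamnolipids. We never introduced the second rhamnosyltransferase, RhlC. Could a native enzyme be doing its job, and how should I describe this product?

Both features are at 11.4 minutes. Genuine Rha-Rha-C10-C10 normally leaves a C18 column before Rha-C10-C10, so a weak signal at exactly the same time is a suspected artifact. Mono-rhamnolipids can apparently acquire a second rhamnose in the electrospray source. The resulting ion has the right mass and can fragment and network like the real thing. I would work through the following before hunting for enzymes.

Start with the raw traces at m/z 527.3191 and 673.3770. You have grounds for two products only if each shows its own peak. If their apexes and shapes match, with 527 dominant and no separate 673 peak, your working assignment is the mono-rhamnolipid. Resist any suggestion that 673 must be the parent, because that would write off the very product you built the yeast to make. Repeat the overlay for other chain combinations, using the 146.0579 Da spacing, and try a second separation.

Next, establish the direction independently. Di-rhamnolipids do lose sugar, evidence for the reverse is still narrow, and no intensity ratio is known to distinguish them. Check that your gradient separates mono- and di-rhamnolipid standards and see which matches your peak. Most usefully, inject pure mono-rhamnolipid at your sample's concentration. A coeluting 673 there needs no yeast enzyme to explain it. You could instead purify the peak and count anomeric HSQC signals. One rhamnose gives one near 4.6–4.8 ppm and 99–100 ppm, though this cannot exclude traces.

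Dilution can add support if 673 fades disproportionately. Turning down the cone voltage is inconclusive because it may protect real and source-made ions alike.

Last, check the chains by fragmenting 527. A 170.131 Da loss indicates a terminal saturated C10, leaving the other C10 by difference. If the checks agree, report Rha-C10-C10, putative without a standard or NMR, with 673 as a probable source artifact. Describe di-rhamnolipid as not detected under these conditions, which leaves open whether the yeast could ever make it.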